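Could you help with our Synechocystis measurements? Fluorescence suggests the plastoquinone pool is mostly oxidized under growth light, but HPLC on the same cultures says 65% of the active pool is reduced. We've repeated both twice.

Both results could be right. Fluorescence parameters such as qP and qL report on QA in photosystem II, which can stay mostly oxidized in moderate light even when much of the pool is reduced. I'd favor the HPLC value after three checks.

First, check the references defining your active pool, since an incompletely reduced reference inflates the percentage. Confirm that doubling the high light gives no more plastoquinol. For the oxidized reference, use 10 to 20 µM DCMU in the light, because respiration reduces the pool in darkened Synechocystis.

Second, a few seconds of shade during harvesting can shift the pool. Filter a thin layer of cells under metered growth light and quench immediately in cold solvent, still illuminated.

Third, phycobilisome fluorescence and state transitions distort the usual fluorescence calculations. Use qP from light-adapted values, check that the pulse saturates, and match light, temperature and CO₂ to the culture.

The quickest test is to split one culture between your usual harvest, a rapid illuminated harvest and both references, in triplicate. If the rapid harvest or new references lower the percentage, adopt that procedure. If it stays near 65%, report that as the pool's redox state and the fluorescence as photosystem II openness.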